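Lysozyme, added to intact bacteria, probably leaves hard-to-reach scraps of cell wall undigested. These would hold contaminating proteins together in particles that sediment with the complex being purified. Digesting again after breaking the cells gives a cleaner product.

Calcium dye placed under a kidney's capsule barely labels the collecting ducts, probably because little arrives there. They seem silent even while neighbouring tubules glow. Each reagent works, but apparently only where it can go.

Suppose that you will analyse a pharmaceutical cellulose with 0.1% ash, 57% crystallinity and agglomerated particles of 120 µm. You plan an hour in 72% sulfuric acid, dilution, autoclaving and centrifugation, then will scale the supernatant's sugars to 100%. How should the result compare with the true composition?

Again an outside agent must act throughout a compact structure, and protected regions tend to escape it.

- The acid matches the enzyme or dye.
- The granule cores probably match the sheltered wall or ducts.
- Uncounted glucose matches the missing duct signal.

Glucan may thus read low and hemicellulose high, while scaling conceals the loss.

Some coarse celluloses outlast a one-hour swell that suits others of similar crystallinity. Ball-mill, dry, and swell 5 mg in 50 µL of acid for four hours at room temperature. The evidence is limited, so compare with one hour, looking for increased glucose and stable xylose and mannose. Inspect for a pellet, calculate against weighed mass, and declare the gap, which may still reach 6–7%.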